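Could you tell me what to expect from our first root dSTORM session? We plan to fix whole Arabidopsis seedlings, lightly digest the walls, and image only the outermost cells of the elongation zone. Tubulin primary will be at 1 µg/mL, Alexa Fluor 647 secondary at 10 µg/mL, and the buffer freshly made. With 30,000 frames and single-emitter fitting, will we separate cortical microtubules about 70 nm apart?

Most people would ask whether antibodies can get in, but you are digesting the walls and looking only at surface cells, so I wouldn't start there.

What catches my eye is abundant label combined with an analysis that assumes solitary light sources. A fit finds a spot's center well only when the spot is alone and rises clearly above its surroundings. Since a fraction of any blinking population is always lit, a larger population undermines both conditions.

In your roots, bundled microtubules supply the crowding. The wall also limits TIRF, so the beam has to reach further in, where it lights unfocused dye as well as the tissue's own fluorescence. You may well see bright haze and merged blinks, with close pairs fused or no filaments recognizable at all. It would be easy to decide that 70 nm is beyond your microscope.

The usual 1-10 µg/mL of secondary can defeat whole-root dSTORM, and yours is 250 times a sensible starting point. Not every lab finds this, so check it side by side. Keep your primary as planned, stain a few roots at 10 µg/mL, and give others 0.02, 0.04, 0.1 or 0.4 µg/mL. Favor the sharpest localizations, probably near 0.04-0.1 µg/mL, and stop diluting before the filaments fragment. In a good preparation, single microtubules should look 50-60 nm wide, and your 70 nm pairs should separate.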